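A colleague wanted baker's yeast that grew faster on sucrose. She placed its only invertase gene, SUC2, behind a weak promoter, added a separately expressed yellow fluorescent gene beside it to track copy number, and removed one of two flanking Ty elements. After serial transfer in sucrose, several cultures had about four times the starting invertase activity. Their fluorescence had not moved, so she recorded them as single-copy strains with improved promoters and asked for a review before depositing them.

The records should wait until SUC2 dosage has been measured directly. Removing a Ty element prevents recombination between that pair, but duplications also form without long repeats. Although rarer, they can beat promoter mutations when few base changes help enough, and once formed they provide their own homology for expansion. Sucrose selects only for invertase, so the amplified segment can stop short of the yellow gene, however near it lies. Brighter cells would have been evidence of extra copies. Her unchanged readings fit either one SUC2 copy or four.

She should complete the work as follows.

1. Streak each culture and keep both a high-activity colony and one resembling the parent. Limit growth without selection, during which arrays shrink.
2. Run qPCR on genomic DNA for SUC2 and a single-copy locus on another chromosome. Calculate ΔCt as SUC2 Ct minus reference Ct, and ΔΔCt as clone ΔCt minus parent ΔCt. With efficiencies close to 100%, relative copy number is 2^(−ΔΔCt). Several parental preparations will define the single-copy range.
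3. Sequence the SUC2 promoter from those same colonies.
4. Measure expression after brief, matched growth in nonselective medium, so that growth differences do not distort it. Divide the background-corrected fold increase by copy number. Fourfold expression from four copies indicates amplification alone, whereas a ratio well above one suggests a mutation as well.
5. Leave any single-copy clone with a parental promoter unassigned while checking further upstream and for trans-acting changes.
6. Rebuild candidate promoter mutations in the parent, and sequence duplication junctions to establish whether the marker was left out.

The evidence for this problem comes from short-term evolution at one bacterial locus, so it gives no expected frequency for yeast. Her labels may prove correct, and these measurements will tell her.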